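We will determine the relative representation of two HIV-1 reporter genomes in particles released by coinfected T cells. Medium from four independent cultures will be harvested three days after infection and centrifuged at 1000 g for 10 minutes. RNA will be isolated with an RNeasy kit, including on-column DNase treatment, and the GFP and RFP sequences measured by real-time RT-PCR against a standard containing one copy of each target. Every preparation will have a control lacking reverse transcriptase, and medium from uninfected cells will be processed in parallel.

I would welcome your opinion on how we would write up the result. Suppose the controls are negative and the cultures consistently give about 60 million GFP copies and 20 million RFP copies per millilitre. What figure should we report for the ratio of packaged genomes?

I start with 60 million divided by 20 million, which is three, and ask whether those copies represent packaged genomes. The shared standard puts both targets on one scale, and the negative controls exclude appreciable DNA and medium background. At two genomes per particle, 80 million copies means about 40 million particles per millilitre, or very roughly a few nanograms of p24, an ordinary yield. That is less than a nanogram of viral RNA, far below the column's capacity and comfortably measurable by PCR.

My main question is unpackaged RNA from dying cells, since a 1000 g spin leaves small debris and reporter primers can also detect spliced transcripts. As a rough estimate, ten thousand lysed infected cells per millilitre, each holding a few thousand reporter transcripts, would release tens of millions of copies. However, naked RNA degrades within minutes in serum-containing medium, whereas virion RNA is protected and accumulates over days. Only the fraction sheltered in vesicles or debris persists, and it comes from the same cells, so it probably has a broadly similar reporter ratio. To turn a true 1:1 into 3:1, it would have to supply at least 40 million copies, half the total signal, all of them GFP. Even a 10% contribution consisting entirely of GFP would only mean a true ratio of 2.6.

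I also consider leftover inoculum. Assuming the usual washes after infection, a thousandfold reduction of even a billion copies per millilitre leaves about a million, which barely moves the ratio. It would matter if the inoculum had been left in the culture.

I would report a GFP:RFP genome ratio of about 3:1, or 75% GFP and 25% RFP, with the spread of the four individual culture ratios. I would describe it as measured from RNA in clarified supernatant. Packaging two genomes per particle requires no correction to that ratio.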